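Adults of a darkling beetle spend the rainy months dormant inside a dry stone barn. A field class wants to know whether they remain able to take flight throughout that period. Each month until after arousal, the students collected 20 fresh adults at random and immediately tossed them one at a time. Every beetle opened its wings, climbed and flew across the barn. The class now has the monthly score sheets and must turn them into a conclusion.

A recorded flight requires two things: the beetle must be able to fly, and the stimulus must prompt it to do so. Let c be the fraction that are capable and r the probability that a capable beetle responds. The probability of observing flight is then p = c × r.

Trouble arises when dormant beetles ignore tossing. With r near zero, p is near zero even if all are capable. Beetles that avoid wetness are then better tested on a wet earthen tile surrounded by water, which gives them a reason to fly. Here, however, every tossed beetle flew. There are no unresponsive animals to explain, and the toss scores can be analyzed as they stand.

First, define a positive as powered flight. Climbing and crossing the barn qualifies, since a passive fall could produce neither.

Second, calculate each month's proportion as k/n, where k is the number that flew and n is the number tossed. Because k equals n, the estimate of p is 1.

Third, relate this to ability. Since r cannot exceed 1, c must be at least as large as p. The estimate of c is therefore also 1, and no other stimulus could have revealed more fliers in these samples.

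Fourth, allow for sampling. The beetles were chosen randomly and tested singly, so it is reasonable to treat them as independent. The chance that all n fly is p^n. Setting this equal to 0.05 gives a one-sided 95% lower confidence limit of 0.05^(1/n), or about 0.86 for a sample of 20. That lower limit also holds for c.

Finally, list the count, sample size and limit for each month, marking the date of arousal. The class can conclude that most or all adults retained flight at each sampling date, while making no claim about endurance. Tossing remains a suitable test for this population.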